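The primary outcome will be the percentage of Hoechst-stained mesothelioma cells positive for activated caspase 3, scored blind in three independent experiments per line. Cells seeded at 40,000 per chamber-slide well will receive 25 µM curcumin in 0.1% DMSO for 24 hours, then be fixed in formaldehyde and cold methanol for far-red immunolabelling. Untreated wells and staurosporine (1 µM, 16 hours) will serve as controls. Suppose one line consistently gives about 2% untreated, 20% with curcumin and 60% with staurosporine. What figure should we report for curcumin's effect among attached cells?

Let's put up the three numbers: 2% untreated, 20% with curcumin and 60% with staurosporine. The last shows that these cells can activate caspase 3 and that we can detect it. It isn't a maximum that we need to scale against.

Our curcumin wells also contain DMSO, which the untreated wells lack, so could the solvent be responsible? To explain the result, 0.1% DMSO would have to kill nearly a fifth of the cells in a day. Most cultured tumour lines tolerate that concentration well, with toxicity usually emerging around 1% or above. We would roughly expect a shift of a point or two at most. A vehicle well is worth adding, but it is unlikely to change our reading.

Next, curcumin fluoresces, so could we be counting the compound itself? Its emission is mainly green, methanol and washing remove much of it, and we are reading far-red. That leaves little room for false positives.

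Finally, dying cells can detach and wash away. That could make us underestimate death across the whole well, but our question concerns attached cells, which are exactly what we count.

So we report an increase of about 18 percentage points in activated caspase 3 positivity among attached cells, from 2% to 20%, after 24 hours with 25 µM curcumin. That is roughly tenfold, although the absolute difference is more robust with such a small baseline. We give the variation across the three experiments and state that the comparator was untreated cells.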